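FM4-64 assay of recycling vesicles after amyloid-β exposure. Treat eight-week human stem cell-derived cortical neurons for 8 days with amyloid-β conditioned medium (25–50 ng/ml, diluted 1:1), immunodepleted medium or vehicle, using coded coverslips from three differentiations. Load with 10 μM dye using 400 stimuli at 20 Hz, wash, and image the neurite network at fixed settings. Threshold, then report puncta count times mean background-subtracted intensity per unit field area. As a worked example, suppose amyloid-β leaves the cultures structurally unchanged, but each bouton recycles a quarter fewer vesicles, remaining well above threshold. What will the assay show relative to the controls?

Let's follow one bouton. It spends eight days in its medium, moves into dye, and receives 400 stimuli over 20 seconds. Its vesicles fuse and take up FM4-64 as they are retrieved, which continues for a minute or so afterwards, so we leave the dye on for that tail. If it recycles a quarter fewer vesicles, it traps about a quarter less dye.

Next it waits through the wash. Could it recover from amyloid-β, or lose its label? A change built up over eight days is unlikely to disappear in minutes. Spontaneous firing could release some dye, but equal fractional losses leave our ratio intact, and only a substantial difference between groups would distort it. With a consistent low-calcium wash containing glutamate receptor blockers, that loss should be small.

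Now we image it. Because we report signal per field area, having a quarter fewer neurites could give the same answer as having weaker boutons. That would matter in cultures that had thinned, but here we have stipulated that the structure is unchanged, so bouton density is the same. Each bouton also stays well above threshold, so none drops out of the count. A fixed threshold may trim the dim edges of puncta and slightly soften the change in their mean intensity, but that is a minor effect for bright spots.

So we multiply an unchanged count by about 0.75 of the intensity, and the assay shows roughly 75% of the control signal, a fall of about 25%. Immunodepleted medium should sit near vehicle, given that amyloid-β is the cause. Reporting count and intensity separately alongside their product will show the same number of puncta, each dimmer, which correctly reflects reduced recycling per bouton.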